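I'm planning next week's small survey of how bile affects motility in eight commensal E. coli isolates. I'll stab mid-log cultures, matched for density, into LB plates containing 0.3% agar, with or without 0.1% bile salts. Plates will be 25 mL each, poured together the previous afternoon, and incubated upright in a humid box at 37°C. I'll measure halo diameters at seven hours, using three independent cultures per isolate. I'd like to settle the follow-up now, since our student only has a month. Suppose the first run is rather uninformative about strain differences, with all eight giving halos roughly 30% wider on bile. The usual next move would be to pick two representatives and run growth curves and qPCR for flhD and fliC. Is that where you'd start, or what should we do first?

Eight different isolates all gaining about 30% could reflect a conserved response, but it also makes me wonder whether bile has changed the plate. Matched inocula, equal volumes and a shared pour make density and drying unlikely explanations.

Once stabbed, the cells grow, consume nutrients and swim outward along the gradients they create. Faster growth would widen the halo, but bile in LB is more likely to be neutral or inhibitory, so growth curves aren't my first move. More flagellar expression is possible, though speed and tumbling can change without any change in flhD or fliC transcripts.

But do the cells stay inside the agar? A stab also gives them access to the top surface and, if deep enough, the film against the plastic. Bile salts are surfactants, and better wetting could let cells spread along either interface. From above, that could look like a wider swimming halo, and it could affect all eight isolates alike. Even for cells that remain inside, bile might alter the gel they move through. I can't say either is happening, but diameter alone won't distinguish these from better swimming, and qPCR could consume the month without doing so.

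Looking directly is much quicker. A surface film can be distinguished from growth within the gel by focusing through the leading edge and viewing a vertical slice. Swimming in liquid takes the agar out of the comparison altogether.

I'm confident about the order, though unsure of the mechanism. I'd first examine next week's plates at seven hours to find the depth of the advancing front, with and without bile, and then film two isolates grown and observed in liquid under both conditions. If the extra spread is at an interface, the student should pursue surface spreading. I'd move to growth curves and qPCR only if the front is within the agar and bile also increases swimming speed or the motile fraction in liquid.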